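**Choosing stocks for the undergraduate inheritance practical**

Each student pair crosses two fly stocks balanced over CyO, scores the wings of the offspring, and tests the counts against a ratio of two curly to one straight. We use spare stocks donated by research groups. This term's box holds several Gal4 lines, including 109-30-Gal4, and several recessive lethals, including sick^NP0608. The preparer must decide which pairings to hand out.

These wing counts arise because CyO homozygotes die, leaving two curly classes and one straight class. The 2:1 ratio requires the two unbalanced chromosomes to complement, which can fail when a Gal4 insertion disrupts its host gene.

1. Look up each driver's host gene, because stock names can conceal allelism.
2. Do not pair 109-30-Gal4 with sick^NP0608 to demonstrate 2:1. This driver is inserted in *sickie* (*sick*) and fails to complement that allele, so students would find about zero straight-winged adults.
3. Trial every other pairing before term. Many drivers are harmless, and other *sick* alleles need their own tests. With full viability, n adults are all curly with probability (2/3)^n, so 30 curly flies and no straight ones are ample warning.
4. Replace any pairing that fails, because additional vials cannot restore a lethal class.
5. If you keep the *sick* pairing as a complementation exercise, trial it too. It was reported without progeny counts, so the answer key should allow for rare survivors.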